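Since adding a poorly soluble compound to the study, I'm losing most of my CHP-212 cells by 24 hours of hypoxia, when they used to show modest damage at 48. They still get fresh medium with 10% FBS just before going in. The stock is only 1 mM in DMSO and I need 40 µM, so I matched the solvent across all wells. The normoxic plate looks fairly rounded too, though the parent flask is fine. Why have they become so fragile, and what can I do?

The DMSO is almost certainly responsible. Getting 40 µM from a 1 mM stock means 4% solvent, enough to injure cells even before hypoxia. Matching it across wells explains why the normoxic plate is rounded while the flask is fine.

1. Confirm it with 0, 0.1, 0.25, 0.5, 1 and 4% DMSO without compound, in air and hypoxia, for 24 and 48 hours. Solvent-free wells should return to the old modest damage, and you'll learn your tolerable limit.
2. Make a stronger stock if possible. A 40 mM stock gives 0.1% DMSO, 20 mM gives 0.2% and 10 mM gives 0.4%. Try fresh anhydrous DMSO, gentle warming and sonication, since absorbed water can markedly reduce solubility.
3. If 1 mM really is the limit, try a soluble salt form or hydroxypropyl-β-cyclodextrin, with its own vehicle control. Otherwise, lower the dose. Your current stock gives 1 µM at 0.1% DMSO, or 5 µM if the cells tolerate 0.5%.

Add the stock to warm, serum-containing medium with rapid mixing, and look for crystals immediately and after 24 hours, because 40 µM may not stay dissolved with less solvent. Keep a solvent-free control on future plates so that vehicle toxicity is obvious. Only if those wells also die early would I check the chamber's oxygen, CO2 and humidity.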